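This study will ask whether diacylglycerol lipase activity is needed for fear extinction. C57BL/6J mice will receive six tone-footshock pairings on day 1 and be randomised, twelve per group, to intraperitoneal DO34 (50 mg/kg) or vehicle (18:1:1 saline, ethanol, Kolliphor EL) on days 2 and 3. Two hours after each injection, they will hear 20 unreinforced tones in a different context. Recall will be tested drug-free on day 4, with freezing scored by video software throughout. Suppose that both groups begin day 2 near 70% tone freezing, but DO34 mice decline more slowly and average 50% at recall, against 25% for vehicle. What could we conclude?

Let's follow the fear memory from the shocks to the final score. We condition before randomising or dosing, so both groups should acquire the same memory. On day 2 we retrieve it with DO34 already acting, and both groups begin near 70%. The tones then build extinction learning, which has to be consolidated and retrieved on day 4, when the software converts stillness into a percentage.

Where could extra stillness enter? DO34 might raise anxiety or suppress movement regardless of learning. It would need to add about 25 points at recall, a day after the last dose, while adding nothing visible two hours after the first, with room still left above 70%. DO34 inhibits its target covalently, so some action could persist into day 4, and repeated dosing could have additional effects. Even so, the matched start followed by a gradually widening gap fits impaired extinction much better. We can check pre-tone freezing in the existing videos, where general immobility of that size should be obvious.

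Now let's follow the drug. At this dose it should reach the brain and strongly inhibit both diacylglycerol lipase isoforms, lowering 2-AG and downstream arachidonic acid. It also inhibits a few other serine hydrolases, including ABHD6. Could those explain the result? Blocking ABHD6 would tend to preserve 2-AG, whereas reduced cannabinoid signalling is an established way to impair extinction. The intended target is therefore the likeliest cause, and the control compound DO53, which shares off-targets but spares the lipases, would strengthen that attribution.

We can conclude that DO34 impairs fear extinction, leaving 25 points more freezing at recall, which supports a need for diacylglycerol lipase activity in normal extinction. The treated mice still fall by about 20 points, against 45 for vehicle, so some extinction remains. Systemic dosing does not tell us which isoform or brain region is responsible.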